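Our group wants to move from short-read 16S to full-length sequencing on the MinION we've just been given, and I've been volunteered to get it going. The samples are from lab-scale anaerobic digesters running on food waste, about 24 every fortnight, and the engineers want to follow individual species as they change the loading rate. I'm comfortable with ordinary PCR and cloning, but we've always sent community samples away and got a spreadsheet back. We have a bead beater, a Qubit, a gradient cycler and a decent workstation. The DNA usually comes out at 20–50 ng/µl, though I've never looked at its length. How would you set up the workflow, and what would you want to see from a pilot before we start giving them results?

I'd use Nanopore's 24-barcode 16S kit on R10.4.1 flow cells. Its primers largely miss methanogens, so add a separate archaeal amplicon.

1. Bead-beat consistently and check on a gel that most DNA exceeds 3 kb.
2. Amplify 10 ng for 25 cycles, diluting if inhibited, then pool equally and bead-clean.
3. Aim for 50,000 reads per sample, washing flow cells for reuse.
4. Basecall in Dorado's super-accurate mode (you'll want an NVIDIA GPU), keep roughly 1,300–1,700 bp, and classify with Emu against MiDAS.

Pilot a whole-cell mock, blanks, triplicate extractions and previously sequenced samples across two runs. Look for every mock bacterium within about twofold of expectation, negligible false species, and replicate variation smaller than the changes the engineers care about. Report inseparable relatives as groups.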